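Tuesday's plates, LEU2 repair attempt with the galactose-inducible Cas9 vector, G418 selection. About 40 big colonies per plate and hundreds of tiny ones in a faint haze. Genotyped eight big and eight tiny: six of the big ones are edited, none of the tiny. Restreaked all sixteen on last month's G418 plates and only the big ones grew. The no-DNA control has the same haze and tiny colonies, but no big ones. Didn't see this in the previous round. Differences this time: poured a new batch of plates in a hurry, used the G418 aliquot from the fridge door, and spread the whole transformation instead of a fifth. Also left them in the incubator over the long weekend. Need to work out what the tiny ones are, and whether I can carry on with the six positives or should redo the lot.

The tiny ones are almost certainly untransformed background, and I can carry on with the six positives. The no-DNA control has the same tiny colonies, and none of the eight I tested was edited or grew on the older G418 plates. The big ones appeared only with DNA and held up on restreaking, so there is no reason to redo the transformation.

The likely causes, probably acting together, are these:

1. The new plates are weak. In the rush I may have added G418 to hot agar, mixed it poorly or got the amount wrong. Next time I'll cool to about 55 °C and mix in the usual 200 µg/ml thoroughly. If the medium was synthetic, it needs glutamate instead of ammonium sulfate, which undermines G418.
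2. I plated five times as many cells and left them longer. Crowding lets sensitive cells creep through, and the long weekend made them visible. I'll go back to a fifth per plate and score at two to three days, or a day or so later on galactose.
3. The fridge door aliquot was off. This is less likely because G418 keeps well cold, but a fresh one is cheap.

To tell these apart, I'll streak the parent and one positive thinly on old and new plates. If the parent grows only on the new ones, I'll bin that batch and repour with fresh drug. If it grows on neither, density and time explain it.

For the positives, I'll take single colonies from the restreaks, since the originals sat in the haze and could carry parental cells. Then I'll confirm growth without leucine and sequence across LEU2 using primers outside the donor. After a night or two in YPD without drug, I'll plate for singles, find G418-sensitive clones that have lost the plasmid, and freeze two or three independent ones in 15% glycerol. That sensitivity test needs last month's plates, as weak ones could mislead me.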